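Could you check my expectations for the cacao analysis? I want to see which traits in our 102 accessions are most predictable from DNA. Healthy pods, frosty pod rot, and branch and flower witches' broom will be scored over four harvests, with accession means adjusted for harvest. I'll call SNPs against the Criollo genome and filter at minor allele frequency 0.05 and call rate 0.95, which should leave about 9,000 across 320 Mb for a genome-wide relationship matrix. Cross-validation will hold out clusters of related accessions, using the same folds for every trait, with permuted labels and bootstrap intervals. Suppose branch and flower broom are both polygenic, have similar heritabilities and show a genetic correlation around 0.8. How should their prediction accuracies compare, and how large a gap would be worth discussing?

I start with what the accuracy responds to: how well marker relationships carry trait information into held-out clusters. Two polygenic traits with similar heritabilities and a genetic correlation of 0.8 offer much the same information to the same matrix and folds.

Could the Criollo reference favour one trait? It will miss some divergent or absent sequence, but 9,000 markers give about one per 36 kb, ample for estimating overall relatedness. To open a real gap, the missed regions would need to hold much of the variance specific to one broom trait and be untagged by neighbouring markers. With many small, largely shared effects, I find that unlikely.

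I also wonder whether ancestry alone could supply the signal, since cacao groups differ in resistance. Holding out related clusters limits that, and any remainder should affect both traits similarly. With no predictive signal, I would expect values within the permutation distribution, near zero or somewhat negative.

That leaves sampling noise. With 102 accessions, each predictive correlation has a standard error of roughly 0.1. Their errors are partly shared, although the phenotypes will probably correlate less than 0.8, so the difference also has a standard error of roughly 0.1, or more if there are few clusters.

I would expect similar, probably modest accuracies, with either trait ahead by up to about 0.1. I would discuss a gap only at roughly 0.2 or more, and when the paired bootstrap interval for the difference, resampling clusters, excludes zero.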